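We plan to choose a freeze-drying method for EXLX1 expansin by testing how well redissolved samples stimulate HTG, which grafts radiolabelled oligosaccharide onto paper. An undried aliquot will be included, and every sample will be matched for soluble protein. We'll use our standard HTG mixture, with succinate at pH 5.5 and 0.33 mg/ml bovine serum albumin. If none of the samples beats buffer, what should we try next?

Poor redissolving would be the first suspect, but matching soluble protein covers that. Notice instead that you are borrowing an enzyme's standard recipe to measure something that assists it. Such recipes are tuned for turnover, and may leave the assistance invisible.

Yours uses HTG's optimum, where expansin's effect happens to be insignificant, and no one knows why. You could reject every drying method although all had worked.

So change the pH before changing the drying. Stimulation is strongest at 4.5 and moderate at 6 and 6.8. Test undried expansin against buffer at those three values and 5.5, subtract inactive-HTG blanks, and take the pH with the best reproducible fold increase. Don't remove the albumin to coax out a signal, because real stimulation tolerates a large excess, and without it inert protein might pass. Finally, validate this use with a dose curve of undried expansin, run beside your samples.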